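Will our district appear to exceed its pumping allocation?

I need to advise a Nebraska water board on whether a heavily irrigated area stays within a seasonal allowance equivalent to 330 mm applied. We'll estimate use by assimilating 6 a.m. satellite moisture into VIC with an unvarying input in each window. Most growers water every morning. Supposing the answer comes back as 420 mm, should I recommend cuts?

That figure would not justify cuts. Morning watering produces wetter soil at overpass than an unvarying input of equal size, and the retrieval reads the difference as additional use. In VIC simulations of your kind of area, it overshoots by about half, even with excellent weekly correlation. Your 420 mm could thus represent about 280 mm, well inside the allowance.

Don't just divide by 1.5, because results are mixed across labs. Check your model by applying equal water both ways and dividing the overpass moisture gap by S, the moisture change per millimeter from a further run at a different total. That approximates the overshoot.

For the board's number, collect the growers' hours and days and rerun with particles that follow them, using roughly 24-day windows. Expect a remaining bias of about 15% or less. Check comparable dryland for a model–satellite offset too, since one above 0.01 cm³/cm³ shifts totals by over a fifth.

Recommend cuts if the new estimate exceeds 330 mm by more than those errors can explain. Otherwise, tell the board that the data do not show an exceedance.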